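Can more replicates rescue a measurement that includes the wrong cells?

Calcein reports bone mineralization in living zebrafish, but also lights up the dead caps of skin spikes on the jaw. As the caps shed and regrow, bone seems to be lost and regained. Imaging more fish doesn't separate skin from bone.

In rat fat stromal cells being converted to myelin-forming cells, O4 is used to score success. The factor Sox10 induces it even without full conversion, so extra wells merely repeat the overcount. Each marker covers more than its intended population, and the surplus is bias that averaging can't remove.

**Exercise**

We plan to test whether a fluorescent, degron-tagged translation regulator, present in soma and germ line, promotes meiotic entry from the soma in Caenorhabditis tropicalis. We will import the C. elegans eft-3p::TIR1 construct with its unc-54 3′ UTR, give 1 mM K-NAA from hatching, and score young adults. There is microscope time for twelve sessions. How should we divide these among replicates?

**Solution**

Like the dye and the marker, the construct alone defines the population under study. If it also acts in germ cells, twelve sessions could yield a very precise effect assigned to the wrong tissue. Skin can be masked in an image, but a phenotype can't be divided afterwards, so the separation has to be built into the strains.

In C. elegans, this nominally somatic construct can strongly deplete germline targets, probably owing to weak expression in germ cells. Laboratories don't all agree, and C. tropicalis must be checked directly. Spend perhaps three sessions measuring germ cell fluorescence for each driver, with and without auxin, at the planned duration and stage. Use tagged animals without TIR1 as the reference and untagged animals for background. Give the other nine to independent replicates comparing broad, germline-only and single-tissue somatic depletion side by side. Count an effect as somatic only in lines that measurably preserve the germline protein.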